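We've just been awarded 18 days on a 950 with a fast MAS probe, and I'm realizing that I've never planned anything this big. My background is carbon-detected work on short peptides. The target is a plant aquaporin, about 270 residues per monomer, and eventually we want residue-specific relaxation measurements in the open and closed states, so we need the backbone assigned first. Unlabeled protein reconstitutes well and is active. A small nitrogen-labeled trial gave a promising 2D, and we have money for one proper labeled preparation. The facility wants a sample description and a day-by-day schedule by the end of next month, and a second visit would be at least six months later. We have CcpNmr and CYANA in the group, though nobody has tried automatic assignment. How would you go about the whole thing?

I'd make uniformly 13C/15N-labeled, fully protonated protein, provided the probe reaches 100 kHz. At 60 kHz, deuterate, but test back-exchange first, because buried helices may stay invisible. Rehearse packing and state switching cheaply, and reserve labeled material for both states.

Spend two days on setup and sensitivity trials, eight on intra- and inter-residue CA, CO and CB 3Ds, five on one extra linking pair, one on the second state's fingerprint and trial relaxation, and two on contingency. Protect those five days: at 270 residues, ambiguous carbon matches can leave most residues unassigned despite sharp lines. Let the trials decide between 4D (H)COCANH with (H)(CO)CACONH and 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH. Protonated protein also allows HA-based links. Assign the more stable state, keeping temperature constant and checking hNH daily. If sensitivity disappoints, prioritize CA, CB and the most sensitive pair.

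Learn FLYA, within CYANA, on published data beforehand. Pick peaks in CcpNmr and run FLYA during the visit so gaps guide acquisition, then verify and extend by hand. Expect partial assignments, and request the relaxation visit now.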